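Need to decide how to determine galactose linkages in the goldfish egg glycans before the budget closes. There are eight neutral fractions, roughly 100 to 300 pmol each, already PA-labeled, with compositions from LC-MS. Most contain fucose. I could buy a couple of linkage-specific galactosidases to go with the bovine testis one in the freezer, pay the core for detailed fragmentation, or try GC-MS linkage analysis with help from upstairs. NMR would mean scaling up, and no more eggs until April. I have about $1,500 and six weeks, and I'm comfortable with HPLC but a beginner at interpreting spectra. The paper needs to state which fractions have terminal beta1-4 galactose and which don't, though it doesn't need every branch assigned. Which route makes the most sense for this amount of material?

I'd use enzymes and HPLC, which suit your material and experience. Buy Streptococcus pneumoniae beta1-4 galactosidase and almond alpha1-3,4 fucosidase first, because antenna fucose can block galactose removal and give false negatives. Both should fit your budget.

Use about 5 to 10 pmol per digest in 10 to 20 µL, overnight at 37 °C in the supplier's buffer. For each fraction, run no enzyme, the beta1-4 enzyme alone, fucosidase followed by the beta1-4 enzyme, and fucosidase followed by bovine testis enzyme. Include PA-labeled beta1-4, beta1-3 and Lewis x standards, and measure shifts on an amide column against a glucose ladder.

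Loss of roughly one glucose unit per residue with the specific enzyme establishes terminal beta1-4 galactose. A shift that requires fucosidase points to Lewis x, while cleavage only by the testis enzyme suggests beta1-3.

Negatives need more care. Zebrafish eggs can cap Lewis x with an extra beta1-4 galactose that resists the testis enzyme and blocks the fucosidase, and goldfish might too. Check your compositions for hexoses beyond three mannoses and one galactose per antenna. The pneumococcal enzyme may remove the cap, but trust its negatives only after testing it on a known Galβ1-4Gal glycan. Report resistant fractions as unresolved unless composition or structural analysis excludes terminal beta1-4 galactose.

Aim to finish in three weeks, keeping half of each fraction and about $500 for resistant ones. Those merit coffee bean alpha-galactosidase and core MS/MS, which locates fucose and extra hexoses but rarely proves linkage alone. An antenna fragment with two hexoses, one HexNAc and a fucose supports a cap. GC-MS generally needs more material than you have and doesn't distinguish alpha from beta, and NMR can wait.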